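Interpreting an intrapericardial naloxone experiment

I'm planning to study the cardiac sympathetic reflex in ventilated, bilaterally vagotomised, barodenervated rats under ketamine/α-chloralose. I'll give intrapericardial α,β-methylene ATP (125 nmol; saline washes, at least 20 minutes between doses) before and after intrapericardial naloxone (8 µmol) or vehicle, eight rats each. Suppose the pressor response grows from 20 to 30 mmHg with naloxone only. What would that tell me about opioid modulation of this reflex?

It would indicate that endogenous opioids restrain the pressor reflex evoked by cardiac P2X receptor stimulation in this preparation. Blocking their receptors makes the response 50% larger, so they were holding it about a third below its unblocked size. This assumes comparable baseline pressures and a change with naloxone that is reliably greater than the change with vehicle, which you can test as the treatment-by-time interaction.

Naloxone is an antagonist and you have given no opioid agonist, so enhancement implies that the animal's own opioids were acting, either continuously or on release during the stimulus. The vehicle group accounts for repeated dosing, washes, elapsed time and anaesthetic drift. Any lingering P2X desensitisation would shrink the second response, so it cannot explain an increase.

You might wonder whether vagotomy exaggerates the response by removing an opposing, pressure-lowering reflex to the same agonist. It may well affect the absolute size, but the nerves are already cut for both measurements in both groups, so their absence cannot produce a rise that appears only after naloxone. Cutting them is what lets you attribute the response to cardiac sympathetic afferents, just as barodenervation excludes a change in baroreflex buffering. The preparation suits your question, and the inference stands.

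The result would leave the receptor subtype and site open. Naloxone blocks μ, δ and κ receptors, and 8 µmol is roughly 8 to 10 mg/kg in an adult rat, enough to act centrally if absorbed. If you later want to place the effect at the heart, compare a low intrapericardial dose of peripherally restricted naloxone methiodide with the same dose given intravenously.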